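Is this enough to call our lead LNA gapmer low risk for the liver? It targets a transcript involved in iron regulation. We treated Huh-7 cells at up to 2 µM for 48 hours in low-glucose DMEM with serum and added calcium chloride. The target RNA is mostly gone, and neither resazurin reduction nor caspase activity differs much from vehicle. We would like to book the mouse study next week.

No, because a hepatotoxic gapmer could give you the same picture. Your medium still supplies roughly 5.5 mM glucose, enough for Huh-7 cells to lean on glycolysis while their mitochondria are damaged. Losing the target RNA establishes delivery only.

Buy DMEM with no glucose and add 10% FBS, 10 mM galactose and 9 mM CaCl₂. Cells in this mixture need working mitochondria, so injury shows up more readily as death and caspase activation. Rerun your dose range in it alongside a glucose counterpart, with one oligo known to injure mouse liver and one known to be tolerated. Try exposures of two to five days, as toxicity may only be starting at 48 hours.

Normalize blank-corrected values to vehicle wells sharing the same sugar and calcium. If the galactose vehicle wells look healthy and the two references come apart, treat a dose-related response to your lead as a warning. A negative is more reassuring under these conditions, but the assay is only lightly validated for gapmers. Benchmark it with whatever animal-tested compounds you have.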